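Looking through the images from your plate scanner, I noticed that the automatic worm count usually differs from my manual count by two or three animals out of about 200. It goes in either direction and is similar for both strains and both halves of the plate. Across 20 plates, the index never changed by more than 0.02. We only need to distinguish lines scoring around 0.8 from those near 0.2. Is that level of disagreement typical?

Yes, a disagreement of 1 to 1.5% is normal, and about what you would expect between two people counting the same plate. It shows no bias by strain or side, and a shift of 0.02 is negligible against the 0.6 difference you need to detect. Go ahead with the automatic counts.

Keep the lighting and detection settings fixed and save the images. A quick manual recount is worthwhile if you add a line that is much smaller or tends to clump, since touching worms can be counted as one.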